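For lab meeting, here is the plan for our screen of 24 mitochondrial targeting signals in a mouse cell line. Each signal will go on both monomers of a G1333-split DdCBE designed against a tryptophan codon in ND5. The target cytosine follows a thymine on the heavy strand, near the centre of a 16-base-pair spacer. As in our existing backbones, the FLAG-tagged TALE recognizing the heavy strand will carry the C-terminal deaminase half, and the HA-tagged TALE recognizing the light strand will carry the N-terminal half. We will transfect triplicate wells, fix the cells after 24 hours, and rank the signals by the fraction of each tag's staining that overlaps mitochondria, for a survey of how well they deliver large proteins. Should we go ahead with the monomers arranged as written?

The tempting concern is orientation. With a G1333 split, which TALE carries which deaminase half can strongly affect editing at a given cytosine, and a central position after a thymine does not guarantee that this arrangement is the better one. An editing experiment would have reason to test both.

This screen, however, measures where tagged proteins are. Each monomer is imported separately, directed by its targeting signal, before it can bind mitochondrial DNA or meet its partner. A pair that edits poorly can therefore report delivery just as well as one that edits efficiently.

Could the arrangement affect import itself? The two deaminase pieces differ in size, but at roughly 40 and 100 residues, against an assumed 700 for the remainder of each monomer, swapping them changes the length by about 60/700, or 9%. Even a remainder half as long would leave both as substantial cargoes. More importantly, each cargo stays constant across all 24 signals. The same reasoning covers differences between the FLAG and HA antibodies, since signals can be ranked within each tag.

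Could successful editing distort the staining? Converting the tryptophan codon to a stop could eventually impair complex I and lower the membrane potential that drives import, penalizing the best signals. That would require the editor to accumulate, a large share of the many genome copies to be changed, and existing complex I to turn over. These steps generally take days, so a substantial effect within 24 hours of transfection is unlikely. Swapping the halves for better editing would not reduce that risk anyway.

Finally, overlap with mitochondria cannot distinguish protein in the matrix from protein held at the surface. That limits the ranking to mitochondrial localization, but it applies equally to either orientation and gives no reason to rebuild the backbones.

The screen should go ahead with the monomers arranged as written. Confidence is high that reversing the halves would add little to this survey, and the two tags are expected to give broadly similar rankings.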